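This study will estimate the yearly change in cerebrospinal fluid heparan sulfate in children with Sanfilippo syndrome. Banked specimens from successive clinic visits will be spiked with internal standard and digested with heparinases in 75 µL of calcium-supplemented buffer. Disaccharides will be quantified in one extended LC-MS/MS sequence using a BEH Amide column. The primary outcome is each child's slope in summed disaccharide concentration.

All completed digests, including calibrators and blanks, will receive 5 µL of 40 mM EDTA, giving 2.5 mM. Its purpose is column protection. Heat inactivation alone leaves calcium free, and the loss of resolution attributed to it could merge isomers and mimic a rising concentration. We will confirm that EDTA exceeds calcium and magnesium from all sources.

Sealed plates will undergo 10 minutes at 95 °C and 5 minutes at approximately 3,400 × g. Supernatants will be spun through 30 kDa regenerated cellulose and mixed equally with acetonitrile in glass inserts. Polyethersulfone and polypropylene filter plates are excluded because of possible PEG-like leachates.

Support for the protective effect is observational, and neither mechanism nor optimal dose is established. We will therefore condition the column with processed matrix, then review pooled-control retention, peak width and isomer resolution against injection order before fitting slopes. Suppression will be assessed beforehand on a spare column, with and without EDTA. Substantial suppression will prompt diversion to waste or a lower dose that remains in excess.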